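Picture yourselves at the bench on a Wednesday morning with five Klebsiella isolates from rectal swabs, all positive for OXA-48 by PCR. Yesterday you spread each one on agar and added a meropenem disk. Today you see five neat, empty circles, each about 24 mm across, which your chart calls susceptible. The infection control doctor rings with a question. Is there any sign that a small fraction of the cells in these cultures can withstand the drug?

Those circles form because drug diffuses outward and holds back the bulk of the lawn. A rare survivor inside one stays invisible until it has divided many times, and in OXA-48-like producers that can take longer than one night. An empty circle today could therefore contain colonies tomorrow. Your answer on the telephone is "undetermined".

Here is the whole procedure. Use Mueller–Hinton agar and a 10 microgram meropenem disk, ideally with a second disk holding the same dose plus 5 micrograms of avibactam. Plate a susceptible control too. After 18 to 20 hours at 37 degrees, measure the zones, count any colonies within them and take photographs. Only these diameters determine susceptibility categories.

Now comes the part to remember. Put the same plates back, and look again at 40 hours in total. Have the photographs beside you, because the newcomers may be few.

You may object that meropenem decays. It does, and that is why the control stays in just as long. If its zone remains clear, decay alone is an unlikely explanation. If it does not, start again. Then look at the combination disk. An absence of colonies there, when meropenem alone has them, suggests an avibactam-sensitive enzyme, even if the zone is barely wider. This check does not work for metallo-beta-lactamases.

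Call an isolate positive if discrete colonies of the same species appear at either reading. Call it screen-negative only if it is clear at 40 hours, and resistant if it has no zone. State the time, and list carbapenemase status separately.

The evidence is limited, and the best duration is unsettled. The enzyme may also help colonies along by destroying nearby drug. Confirm with population analysis profiling, and compare colony and parent MICs before resistance fades. Finally, you may miss cells rarer than roughly one in 100,000, so never promise that doctor that a clear zone means treatment will work.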